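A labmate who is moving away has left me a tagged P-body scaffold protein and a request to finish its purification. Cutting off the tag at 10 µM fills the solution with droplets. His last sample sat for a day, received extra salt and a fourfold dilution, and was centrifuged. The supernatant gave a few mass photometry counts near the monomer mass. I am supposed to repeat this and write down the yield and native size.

A quick write-up would say "poorly expressed monomer" when most of the protein may have been in the discarded pellet. Condensates like those of Edc3 and Pat1 appear at submicromolar levels and tolerate both salt and glycerol, so his treatment may have dissolved almost nothing.

What I need to try is arginine, and soon after the droplets form, since a day of ageing raises the dose required. I'll digest only a test portion. Inside the first hour, tubes with identical protein concentrations will get 0, 50, 100, 250, 500 or 750 mM arginine at pH 7.5, while others get salt or glycerol. This protein might behave differently, so I'll judge by microscopy and by gel, dividing each supernatant's cleaved band by the band from the same volume before spinning.

Whichever low dose first returns nearly everything will be present from digestion onward, assuming the protease still cuts. I'll only assign a size after same-day measurements at two residual additive levels with matched blanks, ideally beside protein that never formed droplets.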